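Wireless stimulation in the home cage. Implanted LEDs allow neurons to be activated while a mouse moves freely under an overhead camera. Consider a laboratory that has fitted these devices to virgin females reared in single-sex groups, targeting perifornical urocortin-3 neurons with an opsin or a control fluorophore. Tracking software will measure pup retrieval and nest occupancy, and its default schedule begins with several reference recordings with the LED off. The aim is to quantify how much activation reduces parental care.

Reference recordings should be made without pups, using dummy objects if the tracker needs calibration. A virgin's first unstimulated encounter can establish parenting that later activation fails to override. A schedule that begins with pup baselines may therefore yield clean recordings and almost no effect.

The LED must instead be on when each female first meets pups. Run three daily sessions in the order ON, OFF, ON, treating controls identically. Each session presents two pups, aged one to four days, opposite the nest and ends five minutes after first snout contact. An observer stops it immediately if a pup is bitten.

The main test is the group-by-session interaction, with non-retrievers retained as censored latencies. Controls should improve throughout, while the deficit is expected chiefly in the second ON session. To express its size, calculate OFF minus second ON for each care measure and subtract the control mean of that difference, which corrects for practice.

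This design cannot distinguish acute from cumulative effects. Direct evidence for the order effect is also limited, and piloting both orders provides a local check.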